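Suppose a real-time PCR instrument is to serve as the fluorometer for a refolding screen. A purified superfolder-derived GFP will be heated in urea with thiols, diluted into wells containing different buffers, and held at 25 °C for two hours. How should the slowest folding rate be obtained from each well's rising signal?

Fluorescence requires both folding and chromophore maturation. Molecules awaiting either contribute terms A[1 − exp(−kt)], with amplitude A and rate k, so fitting alone cannot distinguish them. In one superfolder-derived GFP refolded from hot urea with thiols, 10–20% of recovery proceeds at the maturation rate. If your wells behave likewise, folding will look too slow.

Therefore denature another aliquot with 5 mM dithionite, which reduces the chromophore, and dilute it 100-fold into each aerated buffer. Its single-exponential recovery measures maturation. If your slowest phase matches and stands apart from faster phases, report it separately as probable maturation.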